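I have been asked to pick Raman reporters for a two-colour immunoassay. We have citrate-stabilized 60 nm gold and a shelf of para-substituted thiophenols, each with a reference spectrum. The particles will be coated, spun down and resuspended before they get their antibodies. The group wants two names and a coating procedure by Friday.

My first instinct is to pick the best-separated peaks, but the tags must survive until the antibody arrives. Only charge keeps this gold dispersed, and thiols weaken it by displacing citrate. Would a polar substituent help? No, hydroxy, amino and methoxy donate electrons and cause aggregation. Electron withdrawal is what preserves the charge.

So I will rank by Hammett σp before looking at spectra. Nitro (0.78), cyano (0.66) and trifluoromethyl (0.54) lead, and the first two separate nicely at 1336 and 2225 cm⁻¹.

For each, I will add 2 µL of 2 mM reporter in acetonitrile to 1 mL of gold (2.6 × 10¹⁰ particles) in 2 mM borate, pH 8.5. Then I will vortex, rotate for five minutes, spin for ten at about 5,500 rpm, depending on the rotor, and resuspend in 1 mL of borate.

Trouble starts near σp = −0.2, but that boundary rests on few compounds. I need to see red colloid after resuspension, with absorbance near 539 nm matching uncoated gold handled identically.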